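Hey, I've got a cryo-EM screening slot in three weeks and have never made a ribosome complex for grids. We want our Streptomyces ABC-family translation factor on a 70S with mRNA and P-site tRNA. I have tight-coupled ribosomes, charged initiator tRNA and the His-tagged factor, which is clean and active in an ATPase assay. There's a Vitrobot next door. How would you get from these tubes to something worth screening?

I'd assemble the 70S complex without initiation factors, then add your factor trapped in its ATP-bound state, since hydrolysis will probably release it. Assuming it's an ABC-F, start making the EQ2 mutant now (both catalytic glutamates changed to glutamine), under tight repression because it's often toxic. Wild type with 1 to 2 mM AMP-PNP needs no cloning, but traps less reliably.

1. Order a roughly 30 nt mRNA today, with a strong Shine-Dalgarno site about seven bases before the start codon. Check that your tRNA is formylated, and book Vitrobot training.
2. Use 20 mM HEPES pH 7.5, 100 mM potassium acetate, 10 mM magnesium acetate and 1 mM DTT. Exchange out sucrose and glycerol, which spoil contrast.
3. Incubate 0.5 µM ribosomes, 2 µM mRNA and 1.5 µM tRNA for 20 minutes at 37 °C (30 °C for Streptomyces ribosomes).
4. Add 5 µM factor and 1 mM Mg-ATP, or the analogue. Incubate for 10 minutes, chill, spin out aggregates and freeze within an hour.
5. In week two, rehearse this and pellet through a sucrose cushion containing nucleotide. Blot for the His tag, with a no-ribosome control for aggregation. Weak binding still merits grids, since pelleting strips labile factors.
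6. Glow-discharge Quantifoil grids with and without 2 nm carbon. Use about 80 nM ribosomes on carbon and 300 nM on open holes (an A260 of 1 is about 24 nM). Keep nucleotide and 1 to 2 µM factor in the diluent to preserve occupancy.
7. Apply 3 µl at 4 °C and 100% humidity, wait 30 seconds for carbon-coated grids, blot for 2, 4 or 6 seconds and plunge into ethane. Aim for about eight grids.

At screening, look for thin ice and well-separated, intact 70S particles. Ask for a few hundred movies, because seeing the factor usually takes 3D classification. If occupancy is poor, try more factor, then 0.05% glutaraldehyde for 10 minutes on ice, quenched with Tris.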